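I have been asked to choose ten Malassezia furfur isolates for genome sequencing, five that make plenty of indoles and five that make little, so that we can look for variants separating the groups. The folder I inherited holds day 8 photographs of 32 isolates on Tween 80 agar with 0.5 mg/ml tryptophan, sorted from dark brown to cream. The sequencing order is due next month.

The variant search depends on those labels, and I cannot trust the cream ones yet. Capable producers can stay pale on this agar at this dose. Colour depends on strain, carbon and inorganic sulfur as well as nitrogen, so I might end up mapping a response to the medium.

I will replate everything on peptone-free mDixon: per litre, 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. I need 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan at 30 °C, plus uninoculated blanks. Photographs on days 4 and 8 should let me rank before colour saturates.

Anything still pale gets about ten days on glucose, salts and lipid medium containing sulfate. If it browns there, it leaves my low group.

Finalists get a week in broth, where I will divide blank-corrected supernatant OD400 by culture OD600, then run LC-MS with and without tryptophan. I will only sequence an isolate as low if it grows comparably, stays pale on both bases and is chemically low.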